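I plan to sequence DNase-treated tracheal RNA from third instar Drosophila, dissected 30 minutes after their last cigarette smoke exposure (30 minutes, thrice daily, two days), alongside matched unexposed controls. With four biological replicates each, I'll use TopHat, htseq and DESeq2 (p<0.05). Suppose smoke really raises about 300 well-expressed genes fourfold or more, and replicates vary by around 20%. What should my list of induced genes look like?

Let me compare the signal with the noise. With 20% variation and four replicates per group, the standard error of a log2 fold change is roughly 0.2 for a well-expressed gene. A fourfold rise is 2 on that scale, about ten standard errors, so you should miss very few.

Could sequencing, alignment or testing thousands of genes fill the list with false hits? Both groups go through the same processing, so mapping and counting biases largely cancel and are very unlikely to create consistent fourfold differences. For the testing, apply your 0.05 cutoff to DESeq2's adjusted p-value, since raw values could admit a couple of hundred chance increases among roughly 10,000 genes. After adjustment, I'd expect only around ten, mostly with small changes or low counts, well separated from your strong responders.

Your list should therefore contain nearly all 300 genes, with very small adjusted p-values and fold changes close to their true values, followed by any real weaker responders and a few marginal false positives.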